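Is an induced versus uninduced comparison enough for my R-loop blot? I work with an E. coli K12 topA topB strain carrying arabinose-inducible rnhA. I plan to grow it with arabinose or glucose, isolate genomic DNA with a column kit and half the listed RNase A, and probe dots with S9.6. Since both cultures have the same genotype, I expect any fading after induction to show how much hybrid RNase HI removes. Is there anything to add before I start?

The halved RNase A is the detail that catches my eye, particularly with that strain. Double-stranded or folded RNA can get through such a preparation, and S9.6 binds it well enough to produce a strong spot. That signal resists RNase H and is sensitive to RNase III.

Matching genotypes does not cancel it out. The background is especially high in cells missing topoisomerases I and III when they are not overproducing RNase HI, which describes your glucose culture. Fading with arabinose could thus mean less RNA, less hybrid or less of both. One idea, still untested, is that R-loops give rise to structured rRNA fragments, but you do not need the explanation to fix the measurement.

Here is the recipe I recommend, though it has had no side-by-side comparison with others.

1. Take two aliquots of 300 ng from every DNA preparation, induced and uninduced, and bring them into RNase III buffer.
2. Put 2 U of RNase III in every tube.
3. Put 0.8 μg of RNase HI in one tube of each pair.
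4. Digest at 37°C for 3 hours.
5. Phenol/chloroform-extract, ethanol-precipitate and dot equal amounts onto one membrane for probing.
6. Subtract the spot given both enzymes from the spot given only RNase III. Only this difference counts as hybrid.

You should still have something to measure. The mutant keeps a true hybrid signal after RNase III, and overproducing RNase HI reduces it.

If you hope to drop RNase III later, run mock, RNase H-only and two-enzyme digests identically for both growth conditions. Verify that RNase H wipes out a known hybrid without removing double-stranded RNA. You can drop it only if RNase H alone leaves every sample blank. Simply restoring the full RNase A dose does not establish that.

For this experiment, digest everything with RNase III and compare the RNase H-sensitive signal between your two cultures.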